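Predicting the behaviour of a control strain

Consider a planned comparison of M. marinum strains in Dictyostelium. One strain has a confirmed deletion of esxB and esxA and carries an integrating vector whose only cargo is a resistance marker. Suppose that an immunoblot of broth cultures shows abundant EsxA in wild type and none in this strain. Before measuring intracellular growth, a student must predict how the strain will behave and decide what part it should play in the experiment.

The student should expect poor growth. Mutants lacking esxB and esxA are strongly attenuated in amoebae, and the blank lane agrees with the genotype.

A blank lane does mislead when the two genes have been put back. A mutant carrying a correct integrated copy can multiply about as well as wild type in Dictyostelium while its broth cultures show no EsxA, so its growth must be measured before it is judged. Here, however, the vector carries only a marker. With no coding sequence present, neither a more sensitive antibody nor a change of surroundings could reveal any EsxA.

The experiment therefore proceeds in the ordinary way. Amoebae are infected with this strain and with wild type at comparable starting loads, extracellular bacteria are washed off and suppressed, and the fold increase in bacterial load is compared over independent experiments. The missing band needs no further investigation. The strain is entered as the attenuated, empty-vector control against which any complemented strain will be assessed.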